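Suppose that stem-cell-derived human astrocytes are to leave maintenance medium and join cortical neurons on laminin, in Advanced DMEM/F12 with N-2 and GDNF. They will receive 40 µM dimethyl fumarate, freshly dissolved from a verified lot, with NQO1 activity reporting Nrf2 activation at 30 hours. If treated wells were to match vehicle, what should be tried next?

Fresh, verified drug makes a spoiled stock unlikely. Notice instead that both groups enter a new environment. Any stimulus it provides reaches the controls too, shrinking the contrast. In mice, gut microbes induce the inflammatory signal IL-18, probably hiding a mutation that also raises it.

Here the medium could be stimulating the controls, making responsive cells seem unresponsive. In primary human astrocytes, Advanced DMEM/F12-based medium can raise Nrf2 activity without neurons, cAMP or GDNF, and co-cultures can lose drug induction entirely. The ingredient is unidentified, and for stem-cell-derived astrocytes this remains a suspicion.

Before removing supplements or repeating the run, treat astrocytes alone with drug or vehicle for 30 hours in maintenance medium, neuronal medium and Neurobasal/B-27. Saturation should appear as a raised, uninducible baseline that Nrf2 siRNA lowers. If Neurobasal keeps the baseline low and inducible, confirm its performance in co-culture.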